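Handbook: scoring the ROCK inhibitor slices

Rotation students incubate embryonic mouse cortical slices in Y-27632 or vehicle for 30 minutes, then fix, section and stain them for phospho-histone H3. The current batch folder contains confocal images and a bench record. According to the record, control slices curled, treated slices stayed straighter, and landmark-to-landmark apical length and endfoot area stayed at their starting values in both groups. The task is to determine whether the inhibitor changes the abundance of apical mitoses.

A count per unit length depends on the surface as well as on the cells. When a drug enlarges that surface, density falls without any cell being lost. Brief nocodazole treatment can do this by thinning the wall and lengthening the apical side by about a quarter, and treated densities must then be multiplied by the measured expansion.

In this batch, apical length and endfoot area did not change. Ordinary density is the right measure, and no correction is needed.

1. Code the images before scoring. Slice shape may hint at treatment, so also set the criteria for a positive apical cell in advance.

2. Select sections of equal thickness from matching cortical regions, because both thickness and position affect the count.

3. Trace the apical edge along its curve. A straight line would underestimate length in the curled controls and inflate their density.

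4. Count phospho-histone H3-positive cells along that trace. Record basal mitoses separately, since they mostly belong to a different progenitor population.

5. Calculate density = 100 × count / traced length in μm. This puts traces of different lengths on a common scale.

6. Pool sections to give one value per embryo and condition, then report the group difference with a confidence interval. Sections from one embryo are not independent replicates.

7. Quote the length and endfoot measurements beside the result, so readers can see why direct comparison is valid. Findings on drug-induced shape changes vary between labs, so check these entries for each new batch.

8. Describe the outcome in terms of apical mitotic abundance. Fixed counts reflect both arrivals and time spent in mitosis, so claims about migration speed need live imaging.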